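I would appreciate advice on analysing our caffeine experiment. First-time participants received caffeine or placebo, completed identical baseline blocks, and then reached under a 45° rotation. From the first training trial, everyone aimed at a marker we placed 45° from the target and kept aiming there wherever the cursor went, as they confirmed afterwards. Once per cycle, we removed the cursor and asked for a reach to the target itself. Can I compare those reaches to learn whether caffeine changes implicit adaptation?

Yes, the standard comparison suits your design. Subtract each participant's baseline bias at each target, average the cursorless reaches within early and late windows chosen beforehand, and compare caffeine with placebo using two-sided tests. Report the differences with confidence intervals. A cluster permutation test will cover the full time course if you need it.

Trials like these become misleading when one condition involves more deliberate aiming than the other. People do not always abandon their aim on request, so a share of the extra aiming gets counted as extra adaptation. The classic case is a second exposure, where a recalled strategy appears much sooner than it did originally.

Your marker fixes the aim at 45° for everybody from the outset. There is therefore no aiming difference to spill into the contrast, and a similar small carryover in both arms subtracts out. Everyone is also adapting for the first time after equal practice, so suppression by washout feedback does not enter. You can go ahead with the data you have.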